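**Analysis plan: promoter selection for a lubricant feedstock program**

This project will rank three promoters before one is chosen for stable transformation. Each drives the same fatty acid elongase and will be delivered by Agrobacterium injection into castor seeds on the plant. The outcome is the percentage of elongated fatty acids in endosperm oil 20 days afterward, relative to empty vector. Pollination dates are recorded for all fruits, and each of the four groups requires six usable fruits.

All groups will receive endosperm injections at approximately 40 days after pollination, when oil is made most rapidly. Fruits aged 20–30 days are ineligible because, although expression would start sooner, virtually none would last until collection. We will use dilute, vented injections and still budget for 50–60% abortion. Assuming half the survivors express, each group requires 6 ÷ (0.4 × 0.5) = 30 fruits. Abortion will be reported by group, since unequal survival could distort the ranking. As the timing is not widely validated, dissections will confirm oil accumulation without drying before treatment begins.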